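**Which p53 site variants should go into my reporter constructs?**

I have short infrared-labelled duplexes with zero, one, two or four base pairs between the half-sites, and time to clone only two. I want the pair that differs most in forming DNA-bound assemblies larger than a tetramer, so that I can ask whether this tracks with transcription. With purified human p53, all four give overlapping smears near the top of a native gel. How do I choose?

Rank the variants by fixing each binding reaction lightly and measuring the DNA dye along a cold SDS gel. Your native smears cannot separate the assemblies by size. SDS can, and fixed p53 keeps hold of some probe despite glutaraldehyde's weak reactivity towards duplexes.

For each variant, use 2 µg protein and 200 ng DNA in 50 µl. Allow 15 minutes at 25°C, followed by 20 minutes in fresh 0.025% glutaraldehyde. Load in SDS buffer, unheated, and run a 4–12% MOPS gel at 4°C and 150 V for roughly 3.5 hours. Scan before staining.

Find the single tetramer near 260 kDa and the double tetramer some 200–250 kDa higher, then calculate:

R = double-tetramer dye signal / single-tetramer dye signal.

Expect roughly 0.6 for adjacent half-sites, 0.4 for one intervening base pair, and a quarter or less for your longer spacers. Clone the highest and lowest scorers, using a nonspecific duplex as the baseline.

Don't substitute protein stain in that ratio, since DNA-free p53 forms ladders too. R is not an affinity, and only your reporters will test transcription.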